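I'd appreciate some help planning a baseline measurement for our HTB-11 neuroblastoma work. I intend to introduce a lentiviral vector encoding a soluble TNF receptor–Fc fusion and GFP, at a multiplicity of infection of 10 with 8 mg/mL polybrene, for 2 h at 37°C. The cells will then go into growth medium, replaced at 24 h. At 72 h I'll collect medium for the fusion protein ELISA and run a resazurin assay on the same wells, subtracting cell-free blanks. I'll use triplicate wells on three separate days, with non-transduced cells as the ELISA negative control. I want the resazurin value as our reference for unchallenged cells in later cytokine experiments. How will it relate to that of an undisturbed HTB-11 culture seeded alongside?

Please check the polybrene units. The usual working concentration is about 4 to 8 µg/mL, so 8 mg/mL is a thousand times the top of that range and is what you would normally find in the stock tube. It may just be a typo, but it decides the answer.

Polybrene is a polycation that binds cell membranes and disrupts them at high concentrations. At 8 mg/mL, two hours is ample to kill or detach most of an HTB-11 culture, and returning the cells to growth medium will not reverse that. As written, I would expect the resazurin signal at 72 h to be far below that of the undisturbed culture, probably close to the cell-free blank, with little fusion protein in the ELISA. Repeating it on three days would reproduce the loss, and it would be useless as an unchallenged reference.

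You might also wonder whether the vector or sustained expression would harm the cells. A multiplicity of 10 is routine, and GFP and a secreted receptor–Fc fusion are usually well tolerated over three days. With a reasonably clean vector preparation, any burden should be small, and it would be shared by the transduced cells you later challenge with cytokines.

Use 8 µg/mL final, which is a 1:1,000 dilution of an 8 mg/mL stock. Since neuronal lines can be somewhat sensitive even at normal doses, include polybrene-only wells in the first run and drop to 4 µg/mL if they fall behind. Read resazurin on your non-transduced wells too, as they are already on the plate.

With that correction, I would expect a value close to the undisturbed culture's, or slightly below it, and a suitable baseline for your cytokine work.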